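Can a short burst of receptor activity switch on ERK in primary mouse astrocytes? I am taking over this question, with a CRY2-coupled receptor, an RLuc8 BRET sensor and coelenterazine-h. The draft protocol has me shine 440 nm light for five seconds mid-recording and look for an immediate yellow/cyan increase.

Shining 440 nm light on working RLuc8 is what catches my eye. In HeLa cells, five seconds depresses cyan for up to two minutes and lifts the ratio without CRY2, so my astrocytes might only appear to respond. I will substitute 490 nm, free of 440 nm, initially for 100 ms at 55 µW/cm², and verify receptor activation independently. Astrocytes with just sensor and substrate will get the same flash, monitored beforehand and for three minutes afterward. I will settle on a dose that activates the receptor while their ratio stays put.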